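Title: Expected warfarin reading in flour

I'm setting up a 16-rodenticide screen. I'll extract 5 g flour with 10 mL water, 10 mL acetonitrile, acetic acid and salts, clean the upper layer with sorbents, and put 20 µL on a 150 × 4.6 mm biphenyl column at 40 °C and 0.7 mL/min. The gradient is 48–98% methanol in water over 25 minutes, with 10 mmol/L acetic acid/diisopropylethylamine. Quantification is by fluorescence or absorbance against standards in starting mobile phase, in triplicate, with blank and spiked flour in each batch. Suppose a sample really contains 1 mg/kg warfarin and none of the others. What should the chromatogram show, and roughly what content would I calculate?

Your 5 g portion contains 5 µg of warfarin. The salts separate about 10 mL of acetonitrile from the water, and acetic acid keeps warfarin largely neutral, so it moves into that upper layer. Full recovery gives 0.5 µg/mL, or 10 ng per injection, which is readily measured by fluorescence at roughly 310 nm excitation and 390 nm emission.

Since your standards bypass extraction, any cleanup loss will lower the result. This is usually modest in an acidified extract, and your spiked flour will measure it. Warfarin is among the more polar anticoagulants, so it should elute well before bromadiolone, difenacoum and brodifacoum.

Expect one rodenticide peak, in the earlier part of the gradient at the warfarin standard's retention time, with only the blank flour's background elsewhere. Multiplying the extract concentration by 10 mL/5 g should give close to 1 mg/kg, roughly 0.8–1.0 mg/kg before recovery correction, with the other fifteen compounds not detected.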